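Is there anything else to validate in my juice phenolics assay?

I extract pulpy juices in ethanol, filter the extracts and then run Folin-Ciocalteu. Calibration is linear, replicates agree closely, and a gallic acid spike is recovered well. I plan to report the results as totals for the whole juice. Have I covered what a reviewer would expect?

None of those checks reveals material discarded with the pulp. A dissolved spike can pass through a filter while the juice's own particle-associated compounds stay behind, leaving a very repeatable result that is perhaps a fifth to a third lower.

Divide several representative extracts, mixing well. Assay one portion your current way. Let the other complete the Folin reaction with its solids, then filter through 0.22 μm Nylon 66 and read immediately at 760 nm. Match reaction times, and process standards and reagent blanks alongside. Check for colour binding with filtered and unfiltered reacted standards, include a filtered sample blank without colour reagent, and test two dilutions.

Your percentage shortfall is 100 × (1 − result clarified before / result clarified after). You need your own figure because evidence across juices is sparse. If it matters, filter after reaction routinely, or label your values as the clarified fraction. Neither hard centrifugation nor a fixed multiplier repairs the loss. Bear in mind that the regained signal may include nonphenolic reductants.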